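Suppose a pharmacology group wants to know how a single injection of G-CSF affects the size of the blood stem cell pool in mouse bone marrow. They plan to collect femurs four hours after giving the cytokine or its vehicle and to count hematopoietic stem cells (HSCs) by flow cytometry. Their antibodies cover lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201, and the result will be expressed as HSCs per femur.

The detail that matters is CD201 in a panel used four hours after G-CSF, when its expression is reduced. Any count that requires it mixes cell number with marker brightness.

Lipopolysaccharide shows how this misleads. Four hours after 35 μg intraperitoneally, young adult wild-type C57BL/6 mice keep their Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ numbers, yet appear depleted once CD201 is required. That stable total cannot be assumed for G-CSF, so measure it.

Stain Sca-1 and CD201 together in at least four mice per group. Calculate cells per femur with the conventional gate above, with CD201 added, and with CD201 replacing Sca-1. For each definition, divide the treated mean by the vehicle mean. Also record CD201⁺ percentage, CD201⁺ number and CD201 intensity inside the conventional gate.

The ratios reveal whether gating changes the answer, without identifying the correct gate. If they agree, keep your usual gate for phenotypic counts. If they differ, report all three and use transplantation to test any conclusion that depends on the choice.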